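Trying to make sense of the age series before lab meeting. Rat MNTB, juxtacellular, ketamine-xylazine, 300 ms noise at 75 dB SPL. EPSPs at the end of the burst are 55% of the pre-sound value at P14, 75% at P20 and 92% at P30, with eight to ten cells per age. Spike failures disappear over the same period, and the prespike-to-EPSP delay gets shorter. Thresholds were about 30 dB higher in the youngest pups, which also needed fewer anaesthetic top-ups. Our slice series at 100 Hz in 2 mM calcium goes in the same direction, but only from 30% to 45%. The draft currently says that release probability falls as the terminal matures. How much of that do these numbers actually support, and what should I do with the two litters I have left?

My numbers support less depression with age, alongside faster, more reliable transmission. Falling release probability is plausible, but I haven't measured it, and other things could contribute:

- The P14 pups were stimulated about 30 dB closer to threshold. If they fired less, I'm underestimating the age difference.
- Higher spontaneous rates in older animals could leave the baseline already depressed.
- A larger vesicle pool, faster replenishment or less AMPA receptor desensitisation would also reduce depression.

The slices suggest that part of the change is synaptic and independent of hearing or anaesthesia. Their deeper depression fits with higher calcium and a rested baseline.

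Before lab meeting, I'll compare cells at matched resting and evoked prespike rates, treating animals as the replicates. The draft should read, "Sound-evoked synaptic depression decreases between P14 and P30 as transmission becomes faster and more reliable."

I'll use both litters for slices, splitting each between P14 and P30. At 35 to 37°C in 1.2 mM calcium, with 1 to 2 mM kynurenate to limit saturation and desensitisation, I'll measure paired-pulse ratios and 100 and 300 Hz trains, repeating in 2 mM calcium to deplete the pool adequately. A smaller first EPSC relative to the pool, with a higher paired-pulse ratio, would support the claim. If the reanalysis leaves no overlapping firing rates, one litter goes to in vivo level series instead.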